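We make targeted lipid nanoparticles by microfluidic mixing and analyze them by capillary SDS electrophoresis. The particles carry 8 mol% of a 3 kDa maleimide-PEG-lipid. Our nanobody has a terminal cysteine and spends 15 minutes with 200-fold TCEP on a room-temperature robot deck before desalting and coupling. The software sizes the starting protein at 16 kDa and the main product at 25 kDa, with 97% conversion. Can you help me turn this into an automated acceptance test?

Conversion alone would pass particles with the wrong attachment. Your shift corresponds to (25 − 16) / 3, or about three lipids per protein. The wait on the deck has probably opened the nanobody's core disulfide as well as freeing its terminal thiol.

Fix the process first. Program 5 minutes of TCEP contact, including pipetting delays, or use 15 minutes on ice, with desalting immediately afterward. Replace half the reactive lipid with methoxy-PEG-lipid, leaving 4 mol% of each.

Next, inject quenched, unpurified reactions from the old and new programs, plus nanobody alone. Gentler reduction should move signal from 25 kDa toward roughly 19 kDa. If the 16 kDa peak grows instead, you have cut reduction or maleimide too far.

Build the test around two peak-area ratios: all conjugates over total nanobody, and single-anchor conjugate over all conjugates. Require both to be high.

These settings may need tuning for your nanobody, and capillary sizing of PEG conjugates is approximate. Confirm peak identities by mass spectrometry and verify receptor-specific binding before fixing the limits.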